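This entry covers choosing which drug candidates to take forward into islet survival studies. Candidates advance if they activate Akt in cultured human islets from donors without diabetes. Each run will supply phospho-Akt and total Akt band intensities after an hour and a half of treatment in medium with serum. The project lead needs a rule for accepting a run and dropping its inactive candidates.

The customary rule accepts a run only if IGF-1 raises phospho-Akt. Here, however, IGF-1 alone can leave Thr308 and Ser473 flat, so that rule could discard sound runs. IGF-1 with the insulin sensitizer MSDC-0160 raises both sites. The cause is unknown and labs get differing results, so qualify the control locally first.

1. Compare vehicle, IGF-1, MSDC-0160 and the combination for 90 minutes in serum-containing medium. The single agents reveal whether both are needed.
2. Pick doses by the rise at both Akt sites, because falling phospho-S6 doesn't demonstrate Akt activation.
3. Normalize to total Akt and compare within each of several donors, because baselines vary.
4. Verify that LY294002 pretreatment abolishes the rise, to show PI3K dependence.
5. Adopt IGF-1 alone if it works reproducibly, or the combination if only that works. If neither does, test the ligand and blot in responsive cells to locate any technical fault.
6. Drop inactive candidates only from runs in which the adopted control rose.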